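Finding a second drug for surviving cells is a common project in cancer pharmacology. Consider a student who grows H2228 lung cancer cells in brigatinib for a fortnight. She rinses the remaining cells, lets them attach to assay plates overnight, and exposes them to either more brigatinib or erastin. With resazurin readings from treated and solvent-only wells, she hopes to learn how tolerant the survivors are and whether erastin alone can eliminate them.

Measure ALK phosphorylation in the solvent-only wells when dosing begins and when the plate is read. Fresh medium is no proof of an active kinase. If ALK remains off, the erastin wells are effectively receiving two treatments, and the rechallenge has a depressed denominator. As a matter of arithmetic, a control lowered by a quarter makes a true viability of 60% appear as 80%.

Express each blot as phosphorylated over total ALK. Subtract the value for continuously treated survivors from both the rinsed and parental values, then divide the first difference by the second to obtain fractional recovery. ERK and AKT are unsuitable markers because other receptors can activate them.

Recovery times are poorly established and should not be borrowed from another inhibitor. Sample on days 0, 1, 3, 7 and 15, and repeat the assay as soon as activity returns, since tolerance decays off drug. Record starting counts, test erastin with and without brigatinib, and retest tolerance. Killing by erastin alone then supports independence from ALK inhibition, whereas loss of both traits settles nothing. These precautions matter less once an inhibitor is shown to wash out quickly.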